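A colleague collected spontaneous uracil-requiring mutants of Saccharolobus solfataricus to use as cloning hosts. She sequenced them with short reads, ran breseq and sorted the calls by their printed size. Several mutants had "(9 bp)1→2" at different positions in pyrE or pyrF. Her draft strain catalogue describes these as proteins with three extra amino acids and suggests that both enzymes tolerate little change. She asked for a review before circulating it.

These genes are probably interrupted by whole insertion sequences. This archaeon has very active elements, and breseq can show only the target bases duplicated during insertion, omitting the element between them. Nine bases recurring at different sites fits that explanation, so the claim about the enzymes is premature. She should label the alleles as probable insertions and amplify each beside the parent, using unique flanking primers and extension for several kilobases. A product roughly 0.5–2 kb larger supports an element, which sequencing both ends will identify. An almost unchanged band would support her original description.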